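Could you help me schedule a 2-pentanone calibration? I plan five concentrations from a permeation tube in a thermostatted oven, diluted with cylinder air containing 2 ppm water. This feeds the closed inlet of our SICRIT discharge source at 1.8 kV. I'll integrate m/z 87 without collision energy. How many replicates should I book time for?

Temperature-driven drift in the tube is the usual concern, but your oven covers that. I'm more interested in your counting on an energetic step to make just one product. Such steps often react further, draining the form you meant to measure. A dye intended for a protein's cysteine, for instance, ends up on amines during long incubations, yet still gives a fluorescent product.

Your discharge can likewise give ions aplenty that aren't the intended one. Expect m/z 87 to be nearly absent, making the detection limit look dreadful however often you repeat it.

In air this dry, the source can keep transferring protons instead of switching to NO⁺ adducts. The donor, m/z 29, is probably N₂H⁺, which releases roughly 320–350 kJ/mol on protonating a small ketone. Your full scan will resemble a collision spectrum of the protonated molecule, with strong 45.

Bubble three quarters of the inlet flow through pure water, allow at least eight minutes, and confirm water clusters at 37 and 55 in a blank. Hold that humidity throughout, and set your replicate number from the scatter of a humid pilot.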